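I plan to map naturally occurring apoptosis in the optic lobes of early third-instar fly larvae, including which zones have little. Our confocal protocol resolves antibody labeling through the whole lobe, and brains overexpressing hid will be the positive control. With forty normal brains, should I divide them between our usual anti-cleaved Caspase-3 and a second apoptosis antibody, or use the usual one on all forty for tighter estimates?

Best answer: People will warn you about losing signal at depth, but your protocol already reaches through the lobe. The weak point is that you want to interpret empty regions, while your only evidence of sensitivity comes from a process driven artificially hard. A method that catches that may still miss its everyday counterpart, and repetition only makes the underestimate more precise. Your hid brains could look splendid while forty normal ones agree on a "death-free" zone where cells are dying.

Divide them. In the neighboring eye disc, anti-cleaved Caspase-3 can show induced death well and still miss normal deaths that anti-cleaved Dcp-1 picks up. Labs disagree, with some getting nearly blank normal discs from Dcp-1 too, so treat this as something to test in the brain.

Make Dcp-1 your second antibody, starting at 1:200, and process twenty siblings with each in parallel. Both are raised in rabbit, so keep them apart. Outline the same zones in each set and measure the fraction of pixels labeled, with constant settings and threshold within each series. If Dcp-1 labels an otherwise empty zone, knock down reaper, hid and grim together there, which should largely remove signal that depends on them. If neither labels it, mark that zone "little detected with either marker."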